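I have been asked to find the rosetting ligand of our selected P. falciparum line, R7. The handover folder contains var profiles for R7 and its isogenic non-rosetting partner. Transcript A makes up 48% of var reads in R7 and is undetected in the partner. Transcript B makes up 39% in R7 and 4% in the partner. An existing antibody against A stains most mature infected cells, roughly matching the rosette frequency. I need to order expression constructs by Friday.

A looks convincing, but only if each cell displays one PfEMP1. If cells carry both, selecting for B's adhesion would enrich A too, producing the same exclusivity and staining. B's low expression in the partner doesn't rule it out. Evidence for co-display is thin, so I'll check with two-color staining, but another construct costs less than repeating immunizations. I'll order both NTS-DBLα domains, measure their binding to uninfected erythrocytes, and raise IgG against both for rosette disruption. I'll name the adhesin when staining, binding and disruption agree.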